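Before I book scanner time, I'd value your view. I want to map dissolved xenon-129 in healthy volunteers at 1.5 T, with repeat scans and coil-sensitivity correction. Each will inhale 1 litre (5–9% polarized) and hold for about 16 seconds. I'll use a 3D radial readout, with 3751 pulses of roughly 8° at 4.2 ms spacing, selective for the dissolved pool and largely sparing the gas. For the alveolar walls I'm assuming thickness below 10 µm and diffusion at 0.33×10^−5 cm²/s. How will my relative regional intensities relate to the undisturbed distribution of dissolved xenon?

The first concern is whether 3751 pulses exhaust the signal. Each 8° pulse removes about 1% of the dissolved magnetization, giving a lifetime of roughly 0.43 seconds. An isolated pool would vanish early, but this one is refilled from alveolar gas. For a 10 µm wall exposed on both sides, the refill time, L²/(π²D), is about 30 ms. The walls therefore stay within roughly 6% of equilibrium, and thinner walls do better. Substantial distortion would require walls around twice the assumed maximum thickness.

The gas reservoir pays for this refilling. With a dissolved fraction of roughly 2%, pulsing consumes about half of it over the breath-hold, on top of relaxation. Regions with more tissue per unit of gas drain somewhat faster, modestly compressing contrast, but signal persists and interleaved radial views tolerate the decay.

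Blood leaving the capillaries is no longer replenished and loses its signal within about a second, which limits the map's anatomical reach.

Across the lung parenchyma, coil-corrected intensities should therefore track the undisturbed relative distribution of dissolved xenon magnetization reasonably well, with slight flattening of the brightest regions. The image will represent gas-exchanging tissue and capillary blood, with little from xenon carried onward to the large veins and heart. The protocol is suitable for that purpose.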